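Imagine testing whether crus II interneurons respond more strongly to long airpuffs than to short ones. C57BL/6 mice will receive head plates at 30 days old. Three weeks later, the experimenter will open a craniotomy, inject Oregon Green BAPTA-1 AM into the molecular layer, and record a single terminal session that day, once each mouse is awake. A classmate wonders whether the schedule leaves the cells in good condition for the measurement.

Question 1: When does a three-week interval endanger this kind of recording?

It does so when the interval follows injection of AAV2/1-hSyn-D3cpv into crus II of young mice. Interneurons near that injection are usable from days 3–4 until roughly day 6, after which their axons bleb and cells die.

Question 2: Does that apply to these animals?

No, it does not. Their three weeks follow only the head plate surgery. The indicator is a synthetic dye delivered on the recording day, so the cells spend none of that interval exposed to virus or expressing a sensor. The wait simply allows recovery and habituation.

Question 3: How should the experiment proceed?

Allow about an hour for dye loading, and make sure that the mouse has fully recovered from anesthesia, which abolishes these airpuff responses. Identify interneuron somata in the molecular layer, randomly interleave about 40 puffs of each duration, and correct for motion. Compare the average responses within each cell, then summarize by mouse. The schedule is sound, so run it as written.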